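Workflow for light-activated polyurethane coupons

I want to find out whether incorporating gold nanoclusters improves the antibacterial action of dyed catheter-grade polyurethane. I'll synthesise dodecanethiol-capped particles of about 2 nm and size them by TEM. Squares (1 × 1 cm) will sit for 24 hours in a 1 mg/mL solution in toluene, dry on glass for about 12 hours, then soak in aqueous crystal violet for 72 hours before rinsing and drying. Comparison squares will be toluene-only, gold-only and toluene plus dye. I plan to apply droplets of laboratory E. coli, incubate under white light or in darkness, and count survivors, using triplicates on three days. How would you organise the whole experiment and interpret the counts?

The obvious reading is that fewer survivors on illuminated gold-plus-dye squares than on dye-only squares means gold improves the light-activated killing. Run all four materials in light and darkness each day, matching inoculum, droplet size, humidity, temperature and exposure time. Recover bacteria identically, plate dilutions, and average triplicate log counts, treating days as your three replicates. Choose an exposure that leaves countable survivors on dye alone. Toluene-only squares give the baseline, gold-only squares reveal any killing by gold itself, and dark squares measure light-independent toxicity.

Could the particles merely dry onto the surface? That would require the polymer to exclude them, but toluene swells polyurethane considerably, and 24 hours gives soluble 2 nm particles a good opportunity to enter before shrinkage traps them. Some will remain near the surface, where the useful photochemistry happens anyway, since reactive oxygen species travel only short distances. Their exact depth therefore won't change your comparison.

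The straightforward reading holds: a reproducibly larger light-versus-dark log reduction with gold plus dye, beyond the separate effects of each, shows enhancement.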